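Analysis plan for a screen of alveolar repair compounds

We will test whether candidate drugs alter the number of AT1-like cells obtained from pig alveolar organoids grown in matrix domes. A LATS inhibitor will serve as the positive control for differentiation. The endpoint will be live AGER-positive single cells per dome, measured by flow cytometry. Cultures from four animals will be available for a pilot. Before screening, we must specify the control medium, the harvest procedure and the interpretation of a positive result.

The default control will be inhibitor in complete expansion medium. In adult human organoids, this induces AGER while growth continues. The conventional removal of Wnt activator and growth factors reduces growth and, combined with the inhibitor, produces small, vacuolated organoids. We expect pig cultures to respond similarly and will check this in the pilot.

Equally seeded domes will expand for 10 days and receive inhibitor for 7, with feeding every 2–4 days. If we use TRULI, our provisional dose will be 10 µM. Each animal will also contribute untreated domes and a few given inhibitor under withdrawal. Spare domes from every condition will be stained intact for AGER and SFTPC.

Treated organoids may need up to 30 minutes to dissociate in either medium, compared with the usual 2–4. We will start with about 1 mL of TrypLE per well of a six-well plate at 37 °C, pipetting and examining every 4 minutes within that limit. When most cells are single, we will add 10 mL of cold wash medium and centrifuge at 400 × g for 5 minutes. We will record digestion time, viability and live AGER-positive singlets per dome.

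If intact domes lack AGER in complete medium, we will verify the antibody and adjust the dose before reconsidering the medium. If the AGER-positive fraction is clearly lower in suspension than in intact domes, we will treat flow counts as underestimates and add imaging to the screen. If the fractions agree, flow cytometry will remain the sole endpoint.

Human cultures treated in complete medium are mixed and yield mostly transitional cells, which can carry AGER. Hits will accordingly be described as increasing AGER-positive cells, without a claim of maturity.

If withdrawal consistently supplies more live positive cells across animals, we will adopt it for the control. Otherwise, provided that AGER is induced, the screen will proceed in complete medium.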